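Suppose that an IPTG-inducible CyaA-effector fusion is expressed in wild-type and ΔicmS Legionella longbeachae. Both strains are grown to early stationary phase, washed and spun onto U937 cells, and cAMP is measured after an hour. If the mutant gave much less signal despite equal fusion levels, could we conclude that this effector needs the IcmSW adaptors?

The inference assumes that one alteration causes one loss. Where functions share parts, several can fail together, and the intended one receives all the credit. HIV integrase mutations chosen to prevent RNA binding also prevent binding to the host protein INI1, so their effects cannot be assigned to RNA alone.

Here the second casualty could be the exporter. In L. pneumophila, ΔicmS cells destroy its coupling protein, DotL, on entering stationary phase, so even adaptor-independent effectors look dependent in phase-matched cultures.

Until this is excluded in L. longbeachae, dependence is unproven. Immunoblot DotL hourly in both strains. Since the L. pneumophila apparatus already works during growth, try inducing in early exponential phase for about 2.5 hours and harvesting in late exponential phase, before any decline. Accept dependence if the defect persists while a known independent effector is exported normally.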